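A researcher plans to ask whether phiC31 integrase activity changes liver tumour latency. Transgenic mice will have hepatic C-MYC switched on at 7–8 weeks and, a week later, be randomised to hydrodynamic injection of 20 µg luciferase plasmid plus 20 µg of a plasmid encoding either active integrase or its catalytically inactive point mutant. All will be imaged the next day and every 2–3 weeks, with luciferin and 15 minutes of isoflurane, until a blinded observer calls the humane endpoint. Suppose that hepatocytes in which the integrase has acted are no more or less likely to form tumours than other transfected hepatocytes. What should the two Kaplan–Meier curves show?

The key detail is that the control is a catalytically inactive point mutant, so the arms differ only in whether recombination occurs. Hydrodynamic liver injury, plasmid backbone, luciferin and repeated isoflurane might each influence MYC-driven latency, but to separate the curves they would have to differ between groups. Both receive the same injection, DNA dose and imaging schedule, so any such effect shifts both curves together.

Luciferase expression may persist longer with active integrase if the reporter integrates. However, that happens in the very cells whose tumour risk is stipulated to be unchanged, so it gives no reason for latency to differ. The endpoint is also called blind on the animal's condition, independently of light output.

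The two Kaplan–Meier curves should therefore overlap within sampling variation, with similar median times to endpoint, a hazard ratio near 1 and no significant log-rank difference expected. This would indicate that integrase activity does not detectably alter latency in this model, with the confidence interval showing how large an effect can be excluded.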